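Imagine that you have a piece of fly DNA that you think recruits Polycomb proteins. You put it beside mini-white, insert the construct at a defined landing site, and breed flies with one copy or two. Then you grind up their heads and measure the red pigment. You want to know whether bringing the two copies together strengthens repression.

What would two copies give without your fragment? You probably said twice the pigment, but at some sites the bare reporter gives several times more than that. Silencing can drag this large increase down to an innocent-looking doubling. So put the bare reporter at the same site, and measure flies of the same age and sex. Work out heterozygote pigment over heterozygote-matched homozygote pigment for your construct, and divide by the corresponding ratio for the bare reporter. An answer near 1 means little or no pairing-sensitive silencing there. An answer clearly above 1 reveals it.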